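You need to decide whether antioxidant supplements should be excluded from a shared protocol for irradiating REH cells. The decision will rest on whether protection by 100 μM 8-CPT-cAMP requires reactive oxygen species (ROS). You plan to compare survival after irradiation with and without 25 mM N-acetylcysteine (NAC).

NAC and 8-CPT-cAMP together kill a third or more of REH cells within a day without irradiation, so poorer survival cannot show that protection needs ROS. Replace NAC with 100 μM ascorbate, which removes this killing. Judge toxicity from unirradiated wells holding both scavenger and agonist, since scavenger-only wells miss the interaction, and normalize each irradiated viability to its unirradiated match. Confirm with CellROX Green that ascorbate lowers your treatment's ROS. If it does and protection persists, write no general antioxidant ban. If protection weakens too, and a second compatible scavenger agrees, exclude the supplements.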